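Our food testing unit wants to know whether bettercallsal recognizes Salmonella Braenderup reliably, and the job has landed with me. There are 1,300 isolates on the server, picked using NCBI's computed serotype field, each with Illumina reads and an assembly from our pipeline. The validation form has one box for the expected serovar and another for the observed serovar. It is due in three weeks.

The "expected" box needs the most thought. Copying NCBI's answer assumes that SeqSero2 would say the same on our assemblies. Perhaps one call in twenty could change, though that rough guide rests on a single serovar and the cause is unknown. I could end up blaming bettercallsal for recognizing something other than Braenderup.

Week one goes to running SeqSero2, SISTR and bettercallsal on all 1,300. I will tabulate the fraction of matching calls between every two sources, including NCBI, keeping incomplete formulas and suspected mixtures apart. Above all, do the disagreements pile up on one serovar and one antigen?

Week two is for explaining any pile. If phase 1 flagellin differs, I need a fliC tree with uncontested Braenderup and laboratory-confirmed examples of the rival. I also need separate clusterings of cgMLST alleles and pangenome content. If these back our local calls, I change the expected name. SISTR's cgMLST label might still read Braenderup, because nearest-reference naming can overlook a flagellin difference.

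In week three I will write up concordance against both stored and reviewed names, including and then omitting groups that only genome similarity would rename.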